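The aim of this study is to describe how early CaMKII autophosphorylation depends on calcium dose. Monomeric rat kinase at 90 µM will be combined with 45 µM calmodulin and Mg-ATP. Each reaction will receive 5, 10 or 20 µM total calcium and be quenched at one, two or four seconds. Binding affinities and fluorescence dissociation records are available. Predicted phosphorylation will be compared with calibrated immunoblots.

The conventional analysis obtains four-calcium calmodulin (CaM4) from the Adair-Klotz equilibrium equation and makes it the sole kinase ligand, which can overstate phosphorylation by two orders of magnitude at such doses and times. The sole-ligand assumption actually lowers output severalfold, because it omits calmodulin that completes loading on the kinase. The equilibrium assumption overwhelms that reduction, probably because limited calcium rarely occupies the rapidly exchanging N-lobe and the slowly filling C-lobe simultaneously. Our primary analysis will therefore follow each lobe through time.

1. Each dose will be a conserved total, shared between solution and all protein complexes.
2. Mass-action equations will describe eighteen calmodulin species, covering zero, one or two ions per lobe, with and without kinase. All calcium will be free at time zero.
3. For each loading step, the calcium Kd of free calmodulin divided by that of bound calmodulin will equal the kinase Kd before loading divided by that after loading. Fits to the dissociation records will split this ratio between association and dissociation rates.
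4. Subunits carrying calmodulin will pair, then phosphorylate at about 1 per second with CaM4 and 0.05 to 0.1 per second with one loaded lobe.
5. We will sample uncertain parameters and rank their partial rank correlations with yield at each quench time. Pairing affinity will receive attention at every dose, and kinase affinity for calcium-free calmodulin at the lowest.
6. We will plot free calcium and all occupancy states. Summed CaM4 above 1.25, 2.5 or 5 µM for the respective doses will indicate an implementation error.

Exploratory runs may use a four-state kinetic model that loads each lobe's two ions together, accepting overestimates of tens of percent.

The expected discrepancies rest on well-mixed monomer models without experimental validation. We will therefore show equilibrium and kinetic predictions beside the blots, and recalculate before extending any conclusion to clamped calcium, pulses or holoenzymes.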